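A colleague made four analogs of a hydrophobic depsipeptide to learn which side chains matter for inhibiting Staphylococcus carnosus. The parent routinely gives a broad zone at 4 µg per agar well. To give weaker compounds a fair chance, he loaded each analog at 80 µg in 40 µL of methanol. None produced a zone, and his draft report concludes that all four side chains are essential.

Loading heavily to catch weak activity assumes that zones can only grow or level off. For peptides like these, a tenfold increase beyond the best dose can erase the zone, so his conclusion is premature. He should retest near 4 µg, then cover 0.04, 0.4, 4, 40 and 80 µg at constant volume before declaring any analog inactive. Twofold steps around each hit will locate where inhibition begins and ends. Support for this effect is still limited, so he should run the parent through that series too.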